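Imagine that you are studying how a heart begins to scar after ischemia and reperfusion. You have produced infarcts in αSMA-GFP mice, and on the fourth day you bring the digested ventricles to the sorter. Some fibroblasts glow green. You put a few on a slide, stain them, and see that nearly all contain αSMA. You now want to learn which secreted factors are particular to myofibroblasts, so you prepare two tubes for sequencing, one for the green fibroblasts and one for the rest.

Your slide told you whether green cells contain αSMA. Now ask the reverse question: are the cells that contain αSMA green? This early after infarction, expect about eighty percent of them to be dark. Your second tube therefore receives most of the myofibroblasts, and the first holds a minority that may be atypical. Moving the gate cannot help, because the missing cells give no signal. The reporter probably just trails the protein, though that is an inference from limited evidence in one line.

So you begin with a pilot on your exact harvest day. Gate out immune, endothelial and mural cells, and stain fibroblasts for both GFP and intracellular αSMA. Draw thresholds from injured nontransgenic hearts, fluorescence-minus-one tubes and uninjured fibroblasts, processed alike.

Write down three fractions. Sensitivity, s, is the share of αSMA-positive cells that are green. Purity, v, is the share of green cells with αSMA. Prevalence, p, is the share of fibroblasts with αSMA. Contamination of the dark tube is p(1 − s) / (1 − ps/v). Try p = 0.5, s = 0.2 and v = 0.9, and you get 45%.

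Now you choose. With sensitivity and purity above roughly 90% and contamination under 10%, a live GFP sort is reasonable. You may well get there by day 10, but you must validate that day, and you will be studying an older scar.

If you need day 4, let the protein decide. Add fixable viability dye and surface antibodies, fix and permeabilize in a way that preserves RNA, and stain αSMA with RNase inhibitors. Sort on the antibody, and bar green cells from the negative group. This route needs its own RNA-quality pilot, with fixation-compatible extraction and libraries. If you need living early cells, call the dark tube a mixed population.

Last, test both tubes for αSMA protein and Acta2 RNA before sequencing, and look hardest at the negative one.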